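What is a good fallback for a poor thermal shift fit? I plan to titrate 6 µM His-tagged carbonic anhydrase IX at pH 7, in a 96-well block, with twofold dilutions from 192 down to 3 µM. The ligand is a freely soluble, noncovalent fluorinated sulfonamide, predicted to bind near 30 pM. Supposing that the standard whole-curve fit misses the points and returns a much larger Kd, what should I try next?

Best answer: Consider what you are asking of such a tight complex: it has to readjust continuously while being heated. If it lets go too slowly, surplus ligand may bring no further stabilisation. Software that expects a continuing rise will blame the shortfall on low affinity.

For you, that would appear as Tm leaping up by 6 µM and then lying flat, with the upper five doses inflating Kd. Picomolar sulfonamides can do this, although slow release is only the suspected reason. A plateau starting much later may instead reflect solubility, and the following wouldn't apply.

Check how much of your enzyme is active, then fill in the range from 3 to 12 µM. If flattening begins at one equivalent, anchor a ligand-depletion fit on the ligand-free Tm and the first saturated point. Display the higher doses without fitting them.

Because this is an empirical fix, test it with another titration at pH 5, where affinity is lower, using unfolding parameters for that buffer. Correct both Kd values for the protonation of the sulfonamide and the zinc-bound water. The resulting intrinsic constants should fall within about twofold of each other. If they don't, your number remains unconfirmed.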